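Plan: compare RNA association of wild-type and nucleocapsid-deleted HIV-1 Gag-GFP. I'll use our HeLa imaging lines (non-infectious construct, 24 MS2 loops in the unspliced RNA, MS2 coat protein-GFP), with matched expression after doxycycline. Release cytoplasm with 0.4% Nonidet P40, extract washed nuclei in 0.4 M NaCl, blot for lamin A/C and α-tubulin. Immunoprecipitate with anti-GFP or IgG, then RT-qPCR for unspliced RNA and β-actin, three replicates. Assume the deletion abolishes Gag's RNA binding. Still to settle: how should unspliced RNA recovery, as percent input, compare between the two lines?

I start from what makes an anti-GFP RNA pulldown work: it assumes that the bait is the only GFP-tagged protein in the cell. These imaging lines also contain MS2 coat protein-GFP, which the antibody will capture just as readily. Each unspliced RNA has 24 loops, each able to bind a coat protein dimer, so it carries up to 48 GFPs without any help from Gag.

Could the extraction strip those off? The coat protein binds its loops tightly, and I wouldn't expect mild detergent or 0.4 M NaCl to clear all 24 sites. Even a few occupied loops would allow efficient capture, probably rivalling or exceeding capture through Gag.

I also consider RNA sticking nonspecifically to GFP, antibody or beads, but that should be small beside this high-affinity tether. IgG and β-actin would report general stickiness while missing the tether entirely, so both could look clean and make the result seem Gag-specific.

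I therefore expect substantial, broadly similar percent-input recovery of unspliced RNA in both lines, well above IgG, even though the mutant binds no RNA. Wild type might differ somewhat, but the mutant won't fall to background, which could wrongly suggest that nucleocapsid is dispensable.

I'd use lines lacking MS2 coat protein-GFP, or immunoprecipitate with anti-p24 or a tag unique to Gag, checking equal recovery of both Gag variants. Cells with the tagged RNA and coat protein-GFP but no Gag-GFP would measure the tether's contribution. With Gag-specific capture, wild type should be enriched and the deletion should sit near background.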